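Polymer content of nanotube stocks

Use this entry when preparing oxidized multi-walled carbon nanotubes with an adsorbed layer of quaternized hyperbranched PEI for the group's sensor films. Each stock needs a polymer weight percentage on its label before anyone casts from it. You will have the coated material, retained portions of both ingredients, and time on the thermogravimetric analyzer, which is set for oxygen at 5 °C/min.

Estimate the label value from nitrogen elemental analysis, and use thermogravimetric analysis (TGA) as qualitative evidence of coating. Under our conditions, these coated tubes lose far more below 400 °C than their nitrogen-derived polymer content and the bare tubes' loss can account for. The likely reason is that some nanotube carbon burns with the polymer.

1. Wash out unbound polymer. Any that remains contributes nitrogen and will be counted as coating.

2. Dry the material. Water adds mass and lowers the measured nitrogen percentage.

3. Measure the nitrogen mass percentage, N, of the coated stock and of the starting tubes. The second measurement keeps any nitrogen already in the tubes from being assigned to polymer.

4. Measure N for the exact derivative applied. Do not substitute a value for unmodified PEI, because quaternization and counterions change the nitrogen content.

5. Calculate the loading:

   Polymer wt% = 100 × (N_stock − N_tubes)/(N_polymer − N_tubes)

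   Call this an estimate, as the accuracy of nitrogen analysis for these materials isn't established.

6. Read any TGA curve only for the presence of a coating. Subtracting bare tubes assumes that coating leaves their behavior unchanged, and a flat blank cannot show that. A separate sharp step above about 500 °C does not prove that the early loss was all polymer, either.

7. If you want a loading from TGA, check it on a known composition first. Combine weighed dry tubes and polymer in water at about the expected ratio. Dry without washing, so that all the weighed polymer stays in the sample. Compare the blank-corrected result with the weighed polymer fraction. A clear excess means TGA overstates the loading, while recovery of known loadings makes it reasonable for your materials.

8. Label the stock with the value from step 5 and the words "estimated from nitrogen."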